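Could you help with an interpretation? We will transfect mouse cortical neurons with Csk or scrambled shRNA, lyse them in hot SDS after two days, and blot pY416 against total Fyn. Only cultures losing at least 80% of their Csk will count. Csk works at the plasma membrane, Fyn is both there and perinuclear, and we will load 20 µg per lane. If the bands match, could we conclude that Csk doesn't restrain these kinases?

A failed knockdown would be most people's objection, but your 80% requirement takes care of that. I am more concerned that each band adds together material from two locations. When only one contributor to a sum responds, the others make the change look small. In bacterial biofilm assays, dissolving all the stain in a well can conceal extra growth on the bottom, because a heavy ring at the air surface dominates the total.

Your equivalent of the ring is probably perinuclear kinase, which has little Csk nearby to lose. Matching bands could therefore lead you to dismiss real regulation at the membrane, and dividing by total Fyn leaves the pools just as mixed.

So no: in these neurons, Csk knockdown can activate membrane-associated kinases while hardly altering lysate pY416. Before harvesting, treat intact cultures with sulfo-NHS-biotin at 0.5 mg/mL for 30 minutes at 4°C, then quench with glycine. Replace the hot SDS with cold 1% Triton X-100 containing protease and phosphatase inhibitors, so the kinases follow labeled surface proteins onto streptavidin beads. Probe the pull-down and its reserved input on one membrane. Compare their pY416 ratio between paired knockdown and scrambled cultures, and report both signals separately too.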